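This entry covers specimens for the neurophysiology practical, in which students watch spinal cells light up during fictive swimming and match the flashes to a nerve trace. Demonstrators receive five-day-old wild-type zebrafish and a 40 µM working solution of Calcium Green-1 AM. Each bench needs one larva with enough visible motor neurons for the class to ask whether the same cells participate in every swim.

1. Anesthetize in 0.02% tricaine and skin both sides of the midbody, so that dye reaches the muscle.
2. Leave all muscle in place. Its motor axons probably admit the dye, and uncovering the cord risks cutting them and staining interneurons.
3. Allow sixty minutes in dye under foil, even when running late, because less may leave cells dim. Rinse thoroughly.
4. Expect most nearby motor neurons and few sensory cells to glow. Validation is sparse, so check overlap before term using Rhod-2 AM in fish with GFP-expressing motor neurons.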